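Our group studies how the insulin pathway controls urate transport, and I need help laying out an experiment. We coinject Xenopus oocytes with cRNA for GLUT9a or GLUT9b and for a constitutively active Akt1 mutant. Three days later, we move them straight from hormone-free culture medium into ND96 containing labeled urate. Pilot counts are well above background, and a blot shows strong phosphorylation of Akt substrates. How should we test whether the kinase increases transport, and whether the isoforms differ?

Your ND96 assay is suitable. Its K⁺ becomes a problem when added insulin has to signal through the oocyte's endogenous receptor, and that is when a K⁺-free medium is needed to expose the response. Your Akt is already active and bypasses the receptor, with the blot confirming that it works. Proceed with a conventional coexpression experiment.

1. For each isoform, prepare oocytes with transporter alone, transporter plus active Akt, and transporter plus kinase-dead Akt. Hold the transporter dose and injection volume constant. The kinase-dead group helps control for competition between cRNAs.
2. Prepare water-injected oocytes and oocytes with each kinase alone, so that changes in native urate uptake are not credited to GLUT9.
3. Distribute each frog's oocytes across all groups, culture them for the same three days, and discard damaged cells using criteria set beforehand.
4. Run a time course in ND96 at a fixed temperature, such as 25°C. Choose an interval that is linear even in the fastest group.
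5. Measure uptake over that interval, wash quickly in ice-cold ND96, then dissolve and count the oocytes individually.
6. Subtract the matching group without transporter. Present the corrected rates, along with the ratio and difference between active and kinase-dead Akt for each isoform.
7. Repeat with oocytes from at least three frogs. Treat frog as a blocking factor and test the interaction between kinase and isoform, which directly addresses whether the two respond differently.
8. Check kinase activity and transporter abundance in each batch. If uptake rises, surface biotinylation can help show whether more transporter has reached the membrane.

An increase would show that sustained Akt activity is sufficient to raise transport in oocytes. Whether insulin uses that route in the kidney remains a separate question.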